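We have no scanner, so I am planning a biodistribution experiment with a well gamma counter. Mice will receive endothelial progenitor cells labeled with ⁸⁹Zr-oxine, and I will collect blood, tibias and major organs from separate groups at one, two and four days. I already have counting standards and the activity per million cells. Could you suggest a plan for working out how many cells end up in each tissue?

A gamma counter, like PET, also counts zirconium lost from dying cells, which inflates blood and tibia values. Controls can only expose that excess. To remove most of it, inject deferoxamine intramuscularly at 50 mg/kg half an hour before the cells, then three times daily until each harvest. The freed metal is excreted, while living cells seem to stay labeled. Evidence is limited, so compare retention in drug and buffer and include mice without drug. Count marrow apart from bone before converting activity to cells. With ⁶⁸Ga, choose deferiprone.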